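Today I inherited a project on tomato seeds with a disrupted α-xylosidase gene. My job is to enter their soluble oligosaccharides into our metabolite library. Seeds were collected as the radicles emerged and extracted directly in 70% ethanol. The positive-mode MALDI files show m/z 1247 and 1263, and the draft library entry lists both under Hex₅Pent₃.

I cannot approve 1263 yet. It could be the potassium adduct, an oxidized sodium adduct, or both. The evidence for oxidation comes from germinating Arabidopsis mutant seeds, so tomato needs its own test. I will run high-resolution negative-mode LC-MS/MS, seeking 1223.394 and 1239.389, because an oxygen difference survives deprotonation while a metal difference disappears. If the heavier ion loses 136 Da instead of 120 Da, its reducing end carries the oxygen and it gets a separate entry. An unmodified standard extracted alongside will check for handling artifacts.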